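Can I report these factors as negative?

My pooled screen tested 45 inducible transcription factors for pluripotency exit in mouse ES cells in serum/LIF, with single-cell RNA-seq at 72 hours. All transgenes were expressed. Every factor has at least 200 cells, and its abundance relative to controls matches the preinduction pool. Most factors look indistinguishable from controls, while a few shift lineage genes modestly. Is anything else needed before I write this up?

Dismissing your negatives because the harvest was late would misread these data. That concern applies when potent factors act within a day and their cells then become scarce through slow division and death, which is why such screens normally start with a 24-hour sample. Your factors all held their abundance and have plenty of cells, so selective loss is not hiding hits. Proceed with the usual comparisons against controls, correct for multiple testing, and include the counts. Report the negatives as showing no detectable effect at 72 hours in serum/LIF.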